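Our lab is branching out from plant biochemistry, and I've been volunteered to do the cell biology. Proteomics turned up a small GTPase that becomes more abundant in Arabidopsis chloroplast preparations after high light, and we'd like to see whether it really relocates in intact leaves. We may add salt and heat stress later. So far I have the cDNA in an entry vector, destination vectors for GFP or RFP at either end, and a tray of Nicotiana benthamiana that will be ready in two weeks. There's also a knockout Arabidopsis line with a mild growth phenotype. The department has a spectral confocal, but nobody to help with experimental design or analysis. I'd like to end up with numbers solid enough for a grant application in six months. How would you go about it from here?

I'd use benthamiana to choose a construct and get preliminary numbers, while making Arabidopsis lines in parallel. Check the sequence before cloning. A predicted transit peptide (try TargetP) or Arf-type myristoylation site calls for a C-terminal tag, whereas a Rab or ROP prenylation motif needs an N-terminal one. If unsure, make both GFP fusions, preferably with a UBQ10 or native promoter. Sow the knockout now for floral dipping. You should have T1 plants in three to four months, and rescued growth would be good evidence that the fusion works.

Infiltrate Agrobacterium at an OD600 of 0.1 to 0.3, including free RFP as a cytosolic reference, and image dimly expressing mesophyll cells after two to three days. Compare about 100 with 1,000 µmol photons per square metre per second, or match the proteomics conditions, sampling at 0, 30 and 120 minutes. Use LEDs to limit heating, and shade half of each leaf as a paired control. Infiltrate leaf discs with water before mounting to clear the air spaces. Collect GFP at 500 to 530 nm, RFP at 580 to 620 nm and chlorophyll at 670 to 720 nm, checking autofluorescence in stressed, untransformed leaves.

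The main trap is that cytoplasm wraps tightly around chloroplasts and resembles envelope labelling, and high light also moves the chloroplasts. In Fiji, first draw intensity profiles across chloroplasts under each treatment. If GFP peaks at the envelope or inside, make a mask from chlorophyll, expand it slightly to include the envelope, and divide the GFP/RFP ratio there by the ratio in nearby cytoplasm. Recruitment should raise this value, while a free GFP control stays flat. A GTPase carried on vesicles could instead gather in puncta beside chloroplasts, entering the denominator and making recruitment look like loss. If you see that pattern, measure puncta-to-chloroplast distances in every condition, against puncta randomly repositioned within the same cytoplasm to allow for crowding. Shorter distances show accumulation nearby, though not contact. Aim for ten cells per condition from each of six plants, in three independent experiments, treating plants as replicates.

Back this up by immunoblotting Percoll-purified chloroplasts alongside total extract, with contamination markers, since the proteomics could reflect higher expression or co-purifying membranes. Thermolysin treatment will distinguish surface binding from import. Those blots and the imaging would make a solid grant figure, so leave salt and heat until afterwards, and recheck the profiles then, since the pattern may differ between stresses.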